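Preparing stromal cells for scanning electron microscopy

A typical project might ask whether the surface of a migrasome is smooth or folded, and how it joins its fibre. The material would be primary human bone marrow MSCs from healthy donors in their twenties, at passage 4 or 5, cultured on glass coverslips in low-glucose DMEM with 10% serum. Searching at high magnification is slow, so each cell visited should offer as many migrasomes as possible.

The number of migrasomes around a fixed MSC depends on the surface beneath it. At 24 hours, cells on poly-L-lysine carry more than cells on fibronectin, laminins, collagen IV or bare glass. Following convention and using fibronectin therefore leaves fewer to find per cell.

The convention arises because migrasomes grow on fibres trailing from crawling cells. MSCs, however, can also produce them without travelling, by retracting an edge. This appears to be the main route on poly-L-lysine, although the support for that is only anecdotal. A study of surface structure does not require a migration trail, so it can make use of the higher count.

Prepare the specimens as follows.

1. Coat coverslips with poly-L-lysine at 5 µg/cm², which is 10 µg for 2 cm² of glass. Keep to this dose and to glass, as the advantage is unproven at other doses or on plastic.
2. For the first preparation, plate the same cells on fibronectin at 5 µg/cm² as well. Include spare coverslips of both kinds for light microscopy.
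3. Fix at about 24 hours. On fibronectin, leaving cultures until 72 hours gives fewer migrasomes per cell and more detached ones. Whether some other time would be better on poly-L-lysine remains open.
4. Stain the spares with fluorescent wheat germ agglutinin, and look for swellings on the fibres, including their forks and ends. Verify these by staining for the marker TSPAN4, with the fibronectin sample as positive control.
5. Count the lectin-stained migrasomes on 50 or more cells per coating, then repeat with an independent culture.

State the coating when describing the structures, since it is part of the conditions in which they formed. If the spares show no gain, use fibronectin. If they show the expected gain, dry and process the poly-L-lysine coverslips for the electron microscope.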